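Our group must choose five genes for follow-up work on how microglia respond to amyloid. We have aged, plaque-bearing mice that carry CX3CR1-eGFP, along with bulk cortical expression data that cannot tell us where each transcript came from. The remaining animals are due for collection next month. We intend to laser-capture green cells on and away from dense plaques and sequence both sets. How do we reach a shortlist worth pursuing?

Work backwards from the shortlist. A gene's rank depends on read counts, which depend on picking the right cells and recovering their RNA intact. Plain freezing usually leaves soluble eGFP faint, making selection unreliable. Fixation keeps cells visible but sacrifices RNA yield and quality, so scarce transcripts can drop out. Preserving unfixed brain with sucrose meets both needs.

1. Perfuse with 20 ml of phosphate-buffered saline (PBS), followed by 20 ml of 20% sucrose in PBS. Soak overnight in refrigerated 30% sucrose in PBS.
2. Freeze in −40 °C isopentane and hold at −80 °C for one day to six months.
3. Cut 8-µm sections onto glass at −25 °C, storing them at −80 °C for two days at most.
4. Transfer directly into 70% ethanol for one minute. Stain plaques for one minute with 0.165% thiazine red in 75% ethanol, then rinse three times for 15 seconds in 75% ethanol.
5. Give one minute each in 95%, 100% and 100% ethanol, then two five-minute xylene baths.
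6. Vacuum-dry for at least an hour, and capture within three hours of removal under controlled humidity.
7. At 20×, use an infrared spot of about 7.5 µm, tuning power and pulses per slide. Lyse the cells and freeze the lysate after each session.
8. Pool about 400 cells per location per mouse. Use column extraction and ultra-low-input poly(A) libraries, without crosslink reversal.

This approach rests on one laboratory's experience, so first check a pilot for visible cells after drying and an RNA integrity number above 8 in leftover tissue.

Before ranking, compare housekeeping-normalized markers with whole cortex. Expect roughly tenfold microglial enrichment, depleted neuronal, astrocyte and oligodendrocyte markers, and low immediate early gene expression. Check macrophage and monocyte markers too. Then rank genes by consistent within-mouse differences between locations. Because neighbouring processes are also captured, confirm your five by in situ hybridization.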